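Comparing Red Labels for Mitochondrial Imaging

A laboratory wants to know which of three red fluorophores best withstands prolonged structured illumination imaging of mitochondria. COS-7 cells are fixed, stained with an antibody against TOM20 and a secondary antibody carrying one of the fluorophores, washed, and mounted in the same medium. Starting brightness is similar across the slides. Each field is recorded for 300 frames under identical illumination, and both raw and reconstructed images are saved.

The measurement region depends on whether the label can move. In living cells, illumination can damage mitochondria and release dye that goes on fluorescing in the endoplasmic reticulum. Whole-cell intensity then exaggerates useful signal, and mitochondria must be segmented in every frame. These cells, however, are fixed, and the fluorophores are attached to bound antibodies. The label stays in place, so an ordinary whole-cell bleaching curve answers the question.

1. Choose images whose intensities are comparable over time. If reconstruction rescales each frame, average the raw images belonging to each time point. Exclude cells containing saturated pixels.
2. Check for drift. Correct sideways movement, and reject recordings that lose focus.
3. Draw one outline around each cell and another in a nearby empty area. Keep both for the entire series.
4. At every frame n, record the mean intensity of the cell, C(n), and of the empty area, B(n).
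5. Calculate the fraction remaining as R(n) = [C(n) − B(n)]/[C(1) − B(1)], and plot it against frame number.
6. For each cell, note the frame at which R falls to 0.8 and the value of R at frame 300. Both matter, because labels that start alike may separate late. If a curve never reaches 0.8, report that it outlasted the recording.
7. Summarize these values and their spread across cells and independently stained slides, using fields that had no earlier exposure.

The fluorophore that takes longest to lose a fifth of its signal and retains the most at the end is the best choice under these conditions. Mitochondrial masks and scores for leakage or swelling are unnecessary. The conclusion applies to the mounting medium and illumination used, since both affect bleaching.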